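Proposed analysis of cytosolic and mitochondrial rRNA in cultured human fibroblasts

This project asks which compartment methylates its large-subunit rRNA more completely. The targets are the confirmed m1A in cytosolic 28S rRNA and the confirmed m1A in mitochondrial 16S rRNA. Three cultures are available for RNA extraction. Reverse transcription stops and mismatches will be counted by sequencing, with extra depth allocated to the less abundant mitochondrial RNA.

The primary comparison will use occupancy measured by liquid chromatography–mass spectrometry (LC-MS). Sequencing alone can create an apparent difference, as it does between the two equally methylated m1A sites of yeast 25S rRNA copied with SuperScript III. The extent of this effect in other RNAs is not established, and extra depth would not reveal it here.

The two rRNAs will be purified separately, free of each other and of tRNA. Each sample must contain a single m1A site, because all sources of m1A become indistinguishable after digestion. One aliquot will be digested and measured against an isotope-labelled standard to give m1A per rRNA molecule.

A second aliquot will be sequenced. Its signal will be the number of stops plus mismatches divided by the number of arriving reads, including stops, and will be treated at the outset as a plausible minimum occupancy.

We will compare the 16S-to-28S ratios from the two techniques and record unequal detection if they differ beyond measurement error. A compartment will be declared less completely methylated only when LC-MS supports it.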